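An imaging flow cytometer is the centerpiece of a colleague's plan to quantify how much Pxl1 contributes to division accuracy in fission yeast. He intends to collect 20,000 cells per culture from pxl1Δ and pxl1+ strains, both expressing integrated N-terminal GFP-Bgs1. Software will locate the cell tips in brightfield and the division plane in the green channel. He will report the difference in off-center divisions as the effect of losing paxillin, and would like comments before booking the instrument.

The strains need changing before the booking. GFP-Bgs1 partially suppresses ring sliding and septation defects in pxl1Δ, and this happens in the culture, before any cell reaches the cytometer. Collecting 20,000 images would give a very precise measurement of a partly rescued mutant.

The matched control does not solve the problem. Wild-type septa are already centered, so the fusion reduces misplacement in the mutant with no equivalent reduction in the control. His reported difference would in all likelihood fall short of Pxl1's real contribution.

I recommend this design:

1. Use wild type and pxl1Δ with untagged Bgs1 for the main comparison. Run the tagged pair alongside, with several independent isolates of all four genotypes.
2. Stain early log-phase cultures with Calcofluor White at 50 μg/ml, and locate septa from that signal in every strain. Confirm that the instrument can detect the dye.
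3. Inspect the gates, so that long or multiseptated cells are not discarded as clumps.
4. Measure cell length L and the distance d from the septum to the nearest tip. Percent offset is 100 × (L/2 − d)/L.
5. Report the fraction above 10%, and count singly septated and multiseptated cells separately. Expect roughly a third of untagged mutant septa to pass the threshold, and essentially none in wild type.
6. Calculate the mutant-minus-wild-type difference in each background, with confidence intervals based on the isolates.

I would change my mind about his tagged strains if those two differences agreed within a narrow interval for both offset and septation. That would make them acceptable for these readouts. A wide interval that happened to include no difference would not persuade me.

He should book the instrument for all four genotypes and take his headline number from the untagged pair.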